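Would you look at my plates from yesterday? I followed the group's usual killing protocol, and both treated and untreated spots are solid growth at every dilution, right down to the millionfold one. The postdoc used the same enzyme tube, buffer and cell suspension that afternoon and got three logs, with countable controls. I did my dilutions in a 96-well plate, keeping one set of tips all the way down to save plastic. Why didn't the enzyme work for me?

Your enzyme very probably did work, and the reused tips hid the result. Cells carried on and inside a tip from the concentrated wells can swamp the later ones, so your last well was nowhere near a millionfold dilution. The giveaway is the untreated control: even at a billion cells per mL, a 10 µL spot at that dilution should give only about ten colonies. The postdoc's result also clears the enzyme, buffer and cells.

For the repeat:

1. Set up a fresh killing reaction, since counts in yesterday's wells will have changed.
2. Fill the dilution wells with 180 µL of fresh sterile diluent.
3. Transfer 20 µL into the first well and discard the tips. With new tips, mix about ten times, transfer to the next well and discard again. Continue down the series.
4. Spot 10 µL onto well-dried agar, include a spot of diluent alone, and let everything soak in before moving the plate.

Colony numbers should fall about tenfold per step, with treated samples becoming countable about three steps before the controls. If the diluent spot grows, you have contamination, so replace the diluent, reservoir and plates.

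You can still save plastic at the spotting stage, where one set of tips per series is fine if you work from most dilute to most concentrated.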